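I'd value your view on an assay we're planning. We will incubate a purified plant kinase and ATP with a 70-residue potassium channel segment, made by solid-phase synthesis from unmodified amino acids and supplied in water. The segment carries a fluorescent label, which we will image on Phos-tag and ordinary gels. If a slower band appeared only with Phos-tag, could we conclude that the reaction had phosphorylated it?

You would be crediting an endpoint to your treatment, which is risky when the source stock can produce the same effect. A purchased mouse colony, for instance, may hide a second mutation that worsens the retinal disease under study. In kinase assays, substrates grown in E. coli can be shifted from the outset, probably because the host phosphorylates them.

That requires the substrate to have passed through a cell or its enzymes. Yours is assembled chemically from unphosphorylated building blocks, so no host has had the opportunity.

You can therefore draw the usual conclusion. Use the segment as supplied, with no phosphatase pretreatment or repurification, and read slow/(slow + fast) as the fraction phosphorylated during your reaction.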